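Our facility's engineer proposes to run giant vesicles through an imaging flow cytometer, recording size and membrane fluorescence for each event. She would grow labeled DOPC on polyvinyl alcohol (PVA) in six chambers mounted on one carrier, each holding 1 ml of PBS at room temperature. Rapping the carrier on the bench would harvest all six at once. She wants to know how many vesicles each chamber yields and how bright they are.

Her results would understate vesicle numbers and overstate brightness, because a whole cluster can register as one event. DOPC in PBS swells on PVA into crowded, surface-bound hemispheres, and knocking the support sets them loose in dense groups. Sonicating afterward would damage the membranes.

Each chamber needs a modest lipid coat, about 1.3 µg/cm², and its own harvest. With the carrier resting on the bench, she should gently pipette 200 µl of buffer up and down just clear of each film, then send those suspensions of single vesicles to the cytometer.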